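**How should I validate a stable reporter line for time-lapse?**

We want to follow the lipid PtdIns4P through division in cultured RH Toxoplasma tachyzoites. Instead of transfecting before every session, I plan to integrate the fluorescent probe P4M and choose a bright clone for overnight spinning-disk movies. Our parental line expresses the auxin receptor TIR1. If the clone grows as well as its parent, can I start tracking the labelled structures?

A growth comparison is the usual first test, but it misses the real trouble. RH tachyzoites grow normally for a week with P4M, yet high expression often gives them an artificial apical spot. It consists of small vesicles holding material from dense granules, a type of secretory organelle. Affected parasites secrete only about half as much of the granule protein GRA3.

Stain for GRA3 before choosing a clone. Using that signal, count clusters in around 50 vacuoles each of bright, dim and probe-free parental parasites. An excess in the bright ones means you would be tracking an induced structure.

To maintain a P4M line, add an auxin-triggered degradation tag to the probe and culture with auxin. With TIR1 present, this holds clusters at background and removes existing ones within a day. They emerge by about five hours after washout, though, and whether any earlier interval is safe for imaging remains unsettled.

For overnight movies, build the line with GOLPH3, a weaker PtdIns4P binder that labels the Golgi and small apical vesicles. Skip the rare, very bright cells, and film a clone whose GRA3 pattern matches the parent's.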